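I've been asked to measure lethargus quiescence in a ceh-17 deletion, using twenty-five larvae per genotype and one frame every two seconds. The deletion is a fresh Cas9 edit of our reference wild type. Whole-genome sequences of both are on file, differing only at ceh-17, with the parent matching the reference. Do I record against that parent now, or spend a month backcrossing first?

One mutant strain against one control really compares two whole genomes, and a stray variant can cancel the defect being sought. The stock-center ceh-17(np1) strain has that trouble. It carries fln-2(ot611), and this or some other passenger keeps its sleep totals near normal until it is outcrossed.

But there has to be a passenger. My line doesn't descend from that stock, and the sequences show nothing beyond the edit. Backcrossing would exchange its chromosomes for identical ones.

I'll record now against the parent, under matched conditions, and report quiescent fraction and bout durations as usual, taking the comparison as a test of the deletion.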